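Where does the error go when you tell a model something untrue? In fluorescence-guided surgery, stray lamp light can tilt the background spectrum upward. Insist that it slopes downward, and the stray light spills into the tumour-marker fit, making it less certain and probably too low for faint signals.

Or count the viral genomes founding a plant cell's infection using red and green tags. Insist on equal shares when red dominates, and the rarity of mixed cells yields too few founders. Either way, the estimate pays for the assumption.

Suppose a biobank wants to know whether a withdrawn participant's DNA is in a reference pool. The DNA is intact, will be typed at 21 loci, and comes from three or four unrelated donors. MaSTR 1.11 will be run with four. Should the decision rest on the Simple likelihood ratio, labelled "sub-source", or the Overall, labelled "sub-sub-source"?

Here we insist on four, as we insisted on the slope and the shares. If there are three, a spare component is left to soak up chance matches, probably helped by Simple's failure to track position across loci. The evidence is limited, but expect an absent person to score above 1 on Simple, and below or near 1 on Overall. You could discard a usable pool.

So here you must choose the right output as well as loosen the assumption. Use Overall. Despite the name, it averages whole-profile ratios over positions, asking whether the participant is anywhere in the pool. Run three and four, and report any disagreement.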